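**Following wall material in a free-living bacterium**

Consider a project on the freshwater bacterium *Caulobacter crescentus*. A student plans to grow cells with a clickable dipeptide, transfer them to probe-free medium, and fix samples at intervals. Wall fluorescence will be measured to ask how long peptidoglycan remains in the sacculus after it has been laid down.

The standard analysis equates retained fluorescence with surviving wall, which fails if label is incorporated after the wash. Such incorporation occurs in replicating *Chlamydia trachomatis* L2 within cycloheximide-treated mouse fibroblasts. An hour of MreB inhibition removes its EDA-DA signal, and lifting the inhibition restores it without fresh probe, even against excess D-Ala-D-Ala. A bacterium with a complete wall may behave differently and must be tested.

First confirm that the chosen inhibitor promptly stops labeling throughout the cell, including at the division site. Then run inhibited and drug-free chases together, comparing total signal and accounting for its division among daughter cells. Wash some inhibited cells and fix them after 30 and 60 minutes without drug or probe. A gain reveals reusable label, but does not measure turnover. No gain is inconclusive, since label may have escaped or synthesis may remain stalled, so confirm restart with fresh probe.

Report drug-dependent decline as loss under inhibition, because the treatment could itself induce degradation. Where the chases differ or signal recovers, read the ordinary chase as net retention. Over periods in which they match, use the ordinary chase.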